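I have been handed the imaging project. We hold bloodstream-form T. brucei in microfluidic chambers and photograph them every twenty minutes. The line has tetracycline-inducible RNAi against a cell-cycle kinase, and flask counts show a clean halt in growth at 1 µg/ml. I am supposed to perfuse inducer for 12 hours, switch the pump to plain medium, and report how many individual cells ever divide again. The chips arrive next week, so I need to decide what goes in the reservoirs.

My readout assumes that switching the pump ends induction. But even a 99% exchange of 1 µg/ml leaves 10 ng/ml, and about 2 ng/ml tetracycline can suffice for arrest. I could score cells as permanently stopped while still inducing them.

So the starting concentration matters most. I will use doxycycline, aiming near 300 pg/ml. My instinct favours tetracycline because it decays faster and binds the repressor more weakly, yet so little doxycycline can arrest fully and still permit recovery. It is also said to be more reproducible, though the evidence is thin and my repeats will have to confirm that.

I will run 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml beside the usual induction, all with tetracycline-free serum. The lowest dose that matches full arrest every time wins. Since the starting figure comes from VSG RNAi, I need this titration for my kinase, with confirmation on the chip.

After flushing, I will film for at least three days alongside uninduced chambers. Any recovered population should stop again on 1 µg/ml tetracycline. Otherwise, I may be counting RNAi escapers.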